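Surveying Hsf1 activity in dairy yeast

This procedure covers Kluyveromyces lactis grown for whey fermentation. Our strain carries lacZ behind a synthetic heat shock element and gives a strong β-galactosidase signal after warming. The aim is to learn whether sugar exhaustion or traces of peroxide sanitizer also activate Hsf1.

A quick lacZ survey could wrongly dismiss sugar exhaustion. In Saccharomyces, this reporter can detect peroxide yet miss starvation, while equally heat-responsive native reporters can show the opposite preference. Findings vary between labs, so test this in your species.

1. Also build GFP-tagged native targets, such as an HSP26 homolog, to cover possible blind spots.
2. Pilot every reporter across each stress's doses and times, because heat validates only heat.
3. Keep any reproducible rise in treated/mock signal, since requiring agreement could discard both responses.
4. Mutate the responding promoter's heat shock elements to test Hsf1 dependence.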